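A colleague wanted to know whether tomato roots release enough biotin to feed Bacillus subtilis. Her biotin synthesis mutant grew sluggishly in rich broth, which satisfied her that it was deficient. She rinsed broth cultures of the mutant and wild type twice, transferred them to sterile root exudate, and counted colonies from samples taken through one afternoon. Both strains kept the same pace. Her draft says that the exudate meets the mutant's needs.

That claim is premature. Biotin is reused and survives rinsing inside cells, so even sluggish cultures may bring enough for several doublings where demand differs. This is an extrapolation from another cofactor, but she can test it.

She should prepare both strains in defined medium at two biotin levels, one plentiful and one that caps mutant yield without reducing viability. Each then goes into exudate for longer, with and without a titrated biotin supplement. A defect confined to the depleted mutant and reversed by biotin would point to stored vitamin behind her original curve.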